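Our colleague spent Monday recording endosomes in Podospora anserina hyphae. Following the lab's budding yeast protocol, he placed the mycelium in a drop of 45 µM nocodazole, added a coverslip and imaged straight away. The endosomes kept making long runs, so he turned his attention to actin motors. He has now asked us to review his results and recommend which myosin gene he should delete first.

Postpone the deletions, because microtubules may still be driving those runs. Clearing them immediately in Podospora takes about 350 µM nocodazole, and bundles persist even at 175 µM. He should dissolve the drug at 33 mM in DMSO, then image hyphae with fluorescent tubulin at roughly doubling doses from 30 to 350 µM, keeping his timing and matching solvent in controls. Support for these doses is limited and differs between labs, so he must see the bundles vanish himself. Only endosomes that still run without bundles would justify turning to myosins.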